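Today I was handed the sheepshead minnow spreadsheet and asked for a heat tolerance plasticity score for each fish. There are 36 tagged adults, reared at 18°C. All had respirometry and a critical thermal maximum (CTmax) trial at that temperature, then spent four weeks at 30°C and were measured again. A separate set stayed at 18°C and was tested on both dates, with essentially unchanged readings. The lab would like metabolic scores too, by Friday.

Paired readings like these come from moving one animal through two acclimations, so I should check which way it went. Trouble arises when warmth precedes the cold measurement, since raised CTmax and depressed metabolism can persist for weeks. These minnows were reared cool and all tested cool first, so that cannot have happened. The unchanged comparison fish also suggest little drift or retesting effect.

I'll calculate the ordinary scores: warm minus cold for CTmax, and log2(warm/cold) for mass-corrected metabolic rate. Then I can rank all 36 together.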